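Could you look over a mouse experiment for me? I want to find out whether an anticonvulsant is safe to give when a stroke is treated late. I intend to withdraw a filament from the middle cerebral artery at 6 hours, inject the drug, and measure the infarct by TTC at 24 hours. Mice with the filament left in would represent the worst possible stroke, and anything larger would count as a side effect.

Add vehicle mice whose filament also comes out at 6 hours, because your worst case may not be the worst. In hypertensive rats, reopening that late gives 24-hour infarcts roughly half again as large as permanent occlusion, although reopening at 2 to 4 hours merely matches it. Labs differ on this and mice may too, so check by randomizing animals between your two untreated groups and measuring blind. Any excess needs an endpoint at 7 days or later before you call it lost tissue. Keep the permanent group, but judge the anticonvulsant against the reopened controls.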